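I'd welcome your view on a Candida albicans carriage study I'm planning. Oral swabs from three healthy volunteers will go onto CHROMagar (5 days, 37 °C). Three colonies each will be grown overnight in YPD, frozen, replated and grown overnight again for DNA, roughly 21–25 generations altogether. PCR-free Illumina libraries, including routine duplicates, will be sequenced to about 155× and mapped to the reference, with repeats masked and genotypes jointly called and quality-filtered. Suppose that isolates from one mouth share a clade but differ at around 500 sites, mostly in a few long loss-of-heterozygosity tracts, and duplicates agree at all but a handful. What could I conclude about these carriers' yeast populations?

The differences could have arisen in the mouth, in culture or in the analysis, and the last two sources can be sized.

At roughly 10⁻¹⁰ to 10⁻⁹ mutations per base per generation, a diploid genome of about 29 Mb should gain fewer than one point mutation in 25 generations. Loss of heterozygosity deserves more attention, because one event can change hundreds of sites. Even so, long tracts arise at very roughly 10⁻⁴ to 10⁻³ per genome per division in unstressed cells, and an event must occur early or pass through the replating bottleneck to dominate the DNA. An occasional laboratory tract is possible, but several in typical isolates are very unlikely, even allowing for additional generations on the plates.

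Analytical error would need to produce hundreds of discordant calls, whereas duplicates differ at only a handful, around 1% of the signal. Long contiguous tracts at 155× with repeats masked also look quite unlike scattered miscalls.

The supported conclusion is that each carrier harbours a genetically heterogeneous population of closely related C. albicans, with variation that existed before sampling and is mostly due to loss of heterozygosity. This fits diversification of one colonising lineage, although some variants could have been acquired together. The 500 sites represent a few recombination events plus a smaller number of other changes, so they should not be counted as independent mutations. Three colonies per mouth demonstrate this diversity, but cannot establish variant frequencies or exclude rarer, unrelated strains.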